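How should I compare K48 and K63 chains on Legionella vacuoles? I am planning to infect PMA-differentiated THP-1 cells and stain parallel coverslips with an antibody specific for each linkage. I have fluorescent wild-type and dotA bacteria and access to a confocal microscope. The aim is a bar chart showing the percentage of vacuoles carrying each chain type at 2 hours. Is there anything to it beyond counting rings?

Yes. First show that each antibody can reveal a positive in your cells. Otherwise a low bar could mean either that the chain is scarce or that you cannot see it.

With the general polyubiquitin antibody FK1, intact staining works in mouse marrow macrophages and usually in U937 cells. Labs have had different outcomes, though, and one says that cytosolic fluorescence hid the coat in its U937 and Kc167 cells. That is only a reason to test your THP-1 cells and antibodies, which I would do as follows.

1. Infect with each strain for 2 hours. The dotA mutant cannot translocate effectors and serves as your negative.

2. Stain intact cells separately with FK1 and each linkage antibody. Include a coverslip without primary for every secondary you use.

3. For each antibody, image both infections and the secondary-only sample at matching settings with no saturated pixels. Look for obvious wild-type rings and next to none on dotA.

4. If the secondary-only sample shines, repair the blocking or imaging. If cells are dark and ringless, examine the antibody, permeabilization and infection, since concealment is unlikely.

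5. If background from the primary obscures the positive control, it is worth trying isolated vacuoles. Break the cells gently, spin out the nuclei, and stain vacuoles from the supernatant, handling both infections the same way. Delicate vacuoles may be lost.

6. Once the controls separate, count 100 or more vacuoles per antibody and replicate, in intact cells wherever possible.

FK1 rings do not validate the other two antibodies. If one linkage gives no rings, confirm that its antibody detects a structure known to carry that chain under your conditions. Plot a bar only for an antibody with a visible positive control, and mark any other as not assessable.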